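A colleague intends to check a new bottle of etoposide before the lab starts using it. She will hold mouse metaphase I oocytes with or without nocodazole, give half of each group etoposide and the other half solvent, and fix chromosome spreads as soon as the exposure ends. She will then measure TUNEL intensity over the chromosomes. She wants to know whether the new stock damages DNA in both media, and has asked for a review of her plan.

The plan is sound, and TUNEL will answer her question.

Etoposide, nocodazole and TUNEL do make a misleading combination when these oocytes are left to recover. After two hours, the signal falls further with nocodazole than without it, although substantial damage remains. An experiment on recovery therefore needs a comet assay. Her spreads, however, are fixed as soon as the exposure ends. At that point TUNEL rises in response to etoposide even in nocodazole, and the drug alone leaves undamaged chromosomes normal. She can proceed in the ordinary way.

1. Distribute oocytes from one collection among solvent alone, etoposide alone, nocodazole alone and both drugs. Match the solvent concentration so that it cannot account for a difference.
2. Apply the lab's usual etoposide dose and exposure time. Stagger the dishes so that each can be spread and fixed promptly.
3. Label all four groups with the same TUNEL mix. Include a DNase-treated slide to show that labelling works, and a slide without enzyme to show nonspecific fluorescence.
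4. Counterstain the DNA and image every slide with identical settings, avoiding saturation.
5. With the slides coded, outline the chromosomes in the DNA channel, measure mean TUNEL intensity inside the outlines, and subtract local background. Record one value per oocyte.
6. In each medium, calculate the induced signal as the etoposide group's mean minus the mean of its matching undamaged group. Repeat with independent collections, treating each collection as a replicate.

If the DNase slide is dark, she should repeat the labelling with fresh reagents. If that slide is bright but etoposide produces no rise, she should prepare the drug solution again and retest it. If etoposide consistently raises the signal in both media, she should conclude that the stock causes DNA damage and release the bottle for use.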